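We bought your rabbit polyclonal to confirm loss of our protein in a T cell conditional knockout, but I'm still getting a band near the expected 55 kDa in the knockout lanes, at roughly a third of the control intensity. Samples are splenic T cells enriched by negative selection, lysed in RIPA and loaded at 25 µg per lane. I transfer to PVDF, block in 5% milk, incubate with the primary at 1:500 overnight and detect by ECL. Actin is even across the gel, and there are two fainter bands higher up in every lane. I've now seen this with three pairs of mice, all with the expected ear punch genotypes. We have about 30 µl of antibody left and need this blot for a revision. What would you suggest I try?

My best bet is protein from contaminating non-T cells or T cells that escaped deletion, followed by a cross-reacting band. Ear genotypes don't confirm deletion in T cells.

1. Check purity by flow, then sort above 98% from the subset your Cre targets. If the band disappears, it came from untargeted cells.
2. Before using more antibody, run genomic qPCR for the floxed exon on those cells, separating naïve and CD44-high fractions of both CD4 and CD8 cells. Substantial retention means incomplete deletion. If your knockouts lose naïve cells, rare escapees can expand to fill the CD44-high pool, even in young mice with normal CD44-high frequencies. Blot a fraction with confirmed deletion, usually naïve, against matching control cells.
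3. If deletion is complete but the band persists, suspect cross-reactivity and try 1:2,000, which takes only 2.5 µl per 5 ml. Also check whether your deletion could leave a slightly shorter protein containing the immunogen.

For the revision, fall back on an independent antibody plus RT-qPCR of the deleted exon.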